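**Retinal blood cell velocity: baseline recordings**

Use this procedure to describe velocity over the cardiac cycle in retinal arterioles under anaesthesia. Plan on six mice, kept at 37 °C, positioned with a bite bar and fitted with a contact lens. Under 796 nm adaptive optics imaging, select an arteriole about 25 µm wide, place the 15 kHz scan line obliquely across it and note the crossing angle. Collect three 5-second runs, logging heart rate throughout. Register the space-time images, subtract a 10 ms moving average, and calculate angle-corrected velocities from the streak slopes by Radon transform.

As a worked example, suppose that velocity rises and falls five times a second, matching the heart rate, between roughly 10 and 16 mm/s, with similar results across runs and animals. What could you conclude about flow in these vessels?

A rhythm matching the heart rate could come from the blood or from the eye, since heartbeat and breathing can move the retina beneath the scan line. To produce the observed swing of ±3 mm/s at 5 Hz, however, the retina would have to oscillate along the vessel by roughly ±100 µm, about four vessel widths each way. Residual motion in an anaesthetised mouse on a bite bar is more likely to be a few to perhaps ten micrometres, contributing a few tenths of a millimetre per second at most. Registration reduces this further, and breathing would generally appear at a different, slower frequency.

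The sampling is also adequate. At 16 mm/s, cells advance only about 1 µm between lines, giving continuous streaks. Subtracting the 10 ms average suppresses stationary structure while preserving the slopes of fast streaks, so it should neither create nor erase a 200 ms velocity cycle.

These arterioles therefore carry pulsatile flow driven by the heartbeat, at about 300 beats per minute, with forward movement throughout diastole. Taking the midpoint of 13 mm/s as a rough mean, velocity varies by about ±23%, giving a pulsatility index near 0.46 under this anaesthesia.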